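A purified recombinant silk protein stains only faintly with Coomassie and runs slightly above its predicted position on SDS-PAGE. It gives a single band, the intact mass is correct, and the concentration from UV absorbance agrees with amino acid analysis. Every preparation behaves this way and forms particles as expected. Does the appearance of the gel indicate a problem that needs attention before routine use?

No, this is normal for silk proteins, and yours is ready for routine use. Coomassie binds mainly to basic and aromatic residues, which are scarce in many silks, so the band looks faint. Their repetitive, glycine-rich sequences also tend to bind SDS differently from the marker proteins and run a little high. The correct intact mass and agreement between two concentration methods are much stronger evidence than the gel's appearance.

Keep quantifying by UV, since Bradford assays and band intensity will read low. Load more protein if you want a clearer band, and run a retained good batch alongside new preparations as your reference.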